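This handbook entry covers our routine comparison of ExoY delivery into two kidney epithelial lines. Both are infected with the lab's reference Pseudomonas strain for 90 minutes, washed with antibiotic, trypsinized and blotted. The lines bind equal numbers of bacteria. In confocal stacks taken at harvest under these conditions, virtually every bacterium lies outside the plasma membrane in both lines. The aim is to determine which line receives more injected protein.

1. Use the standard interpretation. Trypsin-resistant bands mislead when one line internalizes more bacteria, whose effector is also protected. The stacks show negligible entry into either line, so that explanation does not apply.
2. Measure each band within the detector's linear range, because saturation hides differences.
3. Divide by the host loading control, since lanes may contain unequal amounts of lysate.
4. Compare the lines across independent infections to capture day-to-day variation, and report a consistent difference as evidence of different injection.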